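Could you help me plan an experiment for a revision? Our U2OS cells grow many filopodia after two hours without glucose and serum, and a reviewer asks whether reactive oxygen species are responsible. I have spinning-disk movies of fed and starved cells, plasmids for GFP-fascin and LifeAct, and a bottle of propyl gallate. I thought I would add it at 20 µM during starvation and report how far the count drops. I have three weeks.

Make catalase your main test, because propyl gallate at that dose is likely to raise your count. Starved cells probably release superoxide outside the membrane, which it crosses poorly. Propyl gallate can mimic superoxide dismutase and turn it into H₂O₂, which enters cells and signals. You could end up supplying more signal and telling the reviewer that ROS play no part.

1. Use LifeAct, since extra fascin can inflate counts. Leave out antioxidant antifade additives, which can suppress the response.
2. Rinse twice and starve for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Include a glucose add-back dish, because you are also withdrawing serum.
3. Run fed cells, starved cells, and starved cells with 60 µg/mL catalase in the medium. This comparison matters most. Heat-inactivated catalase is a useful extra control.
4. Give cells in complete medium 0.2 mM H₂O₂ for two hours, alongside untreated ones.
5. Test 20 µM propyl gallate in fed cells, starved cells, and starved cells with catalase, matching the ethanol throughout.
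6. Score number and length separately. Expect propyl gallate to add filopodia only in starved cells, without lengthening them.
7. From the mean counts of each independent experiment, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

You can argue for H₂O₂ mediation if catalase suppresses induction and peroxide reproduces it. Catalase stays outside cells, so suppression also points to an extracellular pool. A propyl gallate increase that catalase cancels strengthens your case. If catalase does nothing, intracellular ROS remain possible.

Word the mechanism cautiously in your reply. The dismutase action and an NADPH oxidase source are inferred, and propyl gallate might also yield H₂O₂ by oxidizing in the medium. The evidence for enhancement is limited, so measure its size in your own dishes.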